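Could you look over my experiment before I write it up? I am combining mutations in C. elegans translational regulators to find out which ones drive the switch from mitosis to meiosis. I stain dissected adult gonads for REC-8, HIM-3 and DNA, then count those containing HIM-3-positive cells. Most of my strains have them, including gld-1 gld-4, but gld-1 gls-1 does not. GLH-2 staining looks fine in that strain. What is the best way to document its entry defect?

Please test entry another way before calling it a defect. Germ cells in gld-1 gls-1 enter meiosis without detectable HIM-3, so your counting rule will label them negative anyway. Deleting RNA regulators can take away a marker and leave the event it reports intact. Good GLH-2 staining only shows that antibodies got in. Nor can gld-1 gld-4 vouch for this strain, even though GLD-4 and GLS-1 work together.

Here is what I would do.

1. Dissect mutant and wild-type animals a day after mid-L4, and apply phospho-specific anti-SUN-1, anti-REC-8 and DAPI.

2. Starting distally, locate where nucleoplasmic REC-8 becomes much weaker and crescent nuclei begin.

3. Call the gonad positive if the nuclei that follow have phospho-SUN-1 around their envelopes. Scattered single nuclei are insufficient, because dividing cells can stain.

4. Reserve negative calls for gonads with nucleoplasmic REC-8 throughout and no meiotic shapes or staining.

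Expect nearly all to be positive. Report that fraction with the markers used, and describe the missing HIM-3 separately. Keep your existing scores wherever HIM-3, REC-8 and morphology agree.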